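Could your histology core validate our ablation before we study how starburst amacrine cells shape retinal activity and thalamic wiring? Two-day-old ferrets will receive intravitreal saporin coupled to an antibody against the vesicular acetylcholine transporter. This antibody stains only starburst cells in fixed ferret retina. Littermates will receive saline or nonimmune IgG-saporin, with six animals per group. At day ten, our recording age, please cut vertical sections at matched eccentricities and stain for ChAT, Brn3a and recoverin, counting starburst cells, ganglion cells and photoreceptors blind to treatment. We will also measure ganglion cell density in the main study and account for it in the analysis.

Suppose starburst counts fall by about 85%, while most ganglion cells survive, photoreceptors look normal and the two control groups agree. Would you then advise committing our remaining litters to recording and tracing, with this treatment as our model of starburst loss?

An 85% fall in starburst counts, scored blind at matched eccentricities in six animals per group, would be too large to attribute plausibly to sampling. Injured cells can lose ChAT without dying, but eight days after exposure to a ribosome-inactivating toxin, death is the likelier reading. Agreement between the controls argues against general toxicity from the conjugate, as do the normal photoreceptors. Some ganglion cell loss could affect thalamic wiring, although most survive and the planned density measurements will help show how much it matters.

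What has happened to the cells that were not counted? The panel does not identify other amacrine cells or horizontal cells. The case for their survival rests on antibody staining in fixed tissue, which shows where accessible antigen is abundant after fixation. Killing depends on which living cells bind and internalize the conjugate at day two, and very little saporin needs to reach the cytosol. Weak or transient expression, or cross-reaction with a native surface protein, could be enough. Nonimmune IgG-saporin cannot reveal this, because it lacks the binding site responsible.

That gap bears directly on the study. Other amacrine cells supply GABA and glycine, which shape spontaneous retinal activity during development. A substantial fraction could disappear while all three proposed stains gave exactly the results described. Altered waves and thalamic projections would then be credited to starburst loss when they arose from a broader lesion, and adjusting for ganglion cell density would not correct the error. There is no positive evidence of such damage, but it would cost only spare sections to look, whereas the remaining litters cannot be recovered.

The litters should therefore wait for one addition to the validation. Adjacent sections from the same eyes should be stained for a broad amacrine marker such as AP-2 together with ChAT, and for calbindin, to count non-starburst amacrine and horizontal cells blind. If both populations match the controls, proceeding is reasonably well supported. If either is clearly depleted, the treatment should not serve as a model of selective starburst loss.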